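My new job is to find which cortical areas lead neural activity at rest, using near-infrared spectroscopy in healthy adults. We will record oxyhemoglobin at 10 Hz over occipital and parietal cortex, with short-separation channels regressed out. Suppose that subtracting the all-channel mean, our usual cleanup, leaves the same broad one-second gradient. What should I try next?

Scalp blood flow is everyone's first suspect, but the short channels already address that.

What bothers me is comparing timing across sites that may each react at their own pace. A slow site delays everything it reports, so discarding the common component leaves the other components just as late. Our channels each watch a different vascular bed, and I could mistake slow vessels for neurons that fire later.

In BOLD imaging, resting lags most likely come mainly from local hemodynamic response timing, with less owed to traveling blood. They can recur under synchronous stimulation and within single networks, so global regression can't be trusted to remove them. Labs disagree about this, and for our instrument I can only suspect it.

Next, then, I'll run a wide-field checkerboard, 6 seconds on and 24 off. I'll time each responding channel against the responders' mean and correlate the centered lags with the resting ones. If they match, I'll correct for those channel delays before naming any leader. Unresponsive channels will remain untested.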